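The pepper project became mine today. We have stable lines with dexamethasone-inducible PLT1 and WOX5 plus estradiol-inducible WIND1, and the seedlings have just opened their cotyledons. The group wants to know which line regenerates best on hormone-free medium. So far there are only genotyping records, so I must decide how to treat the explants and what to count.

A globular structure does not necessarily become a plant. In tomato with inducible PLT1 and WOX5, medium containing 10 µM dexamethasone produces masses of them that never develop cotyledons. A loaded alginate bead on the leaf gives fewer embryos, which can mature. Beads also work in stable pepper with WIND1 co-induced, so my main decision is to deliver the inducers that way.

First, I will pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride. The beads then need over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.

Next, I will move them into the same medium with 10 µM dexamethasone, adding 1 µM estradiol for WIND1. That factor matters little in tomato, but I cannot assume pepper will manage without it.

Young cotyledons will lie on medium free of hormones and inducers, with a bead on the upper surface. Loading time, bead number and exposure are unsettled. My starting guesses are two hours in excess solution and one bead each, left until embryos show. Every line also gets solvent-only beads and a few explants on inducer medium for comparison.

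I expect embryos in two to four weeks. Once they reach the cotyledonary stage, I will pick them off and grow them without inducer, allowing about eleven weeks overall for rooted plants. If nothing responds, I will refresh the beads. If crowded globules stall, I will remove beads sooner or load them at a lower concentration.

I will rank the lines by cotyledonary embryos and rooted plants per explant, since globule counts could reward a dead end. Support for beads is qualitative, so these counts must supply my conversion rates. Even success will not prove that localization is responsible, because beads also lower the total dose.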